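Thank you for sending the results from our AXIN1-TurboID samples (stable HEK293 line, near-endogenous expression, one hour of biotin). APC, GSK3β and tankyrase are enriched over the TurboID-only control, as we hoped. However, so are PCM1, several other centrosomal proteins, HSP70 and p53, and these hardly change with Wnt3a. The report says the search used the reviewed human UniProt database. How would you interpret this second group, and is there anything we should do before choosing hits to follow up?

The second group most likely comes from AXIN1-TurboID sitting in the E1B-55K aggregate. HEK293 cells express this adenoviral protein, which forms an aggresome-like body beside the centrosome, containing p53 and HSP70, and can also recruit AXIN1. That would explain both the combination of hits and their indifference to Wnt3a, even at near-endogenous expression. AXIN1 may not collect there in every 293 line, so check yours. A human-only search cannot report E1B-55K, because it is viral.

The first step is to search the existing raw files again with the adenovirus type 5 E1A and E1B proteins added, which needs no new samples. Strong E1B-55K enrichment over TurboID alone would support this explanation. At your end, label cells for the usual hour and stain with fluorescent streptavidin and antibodies to E1B-55K and γ-tubulin, which will also show roughly how much labelling happens where. A bright biotinylated ball that is ringed or overlapped by E1B-55K, and disperses on E1B-55K knockdown, would largely settle it.

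If the signal instead sits on the centrosomes and persists after knockdown, those hits may be real, since AXIN1 can localise there. AXIN1 may also have real links to p53, but this cell line is a poor place to test them. Should the fusion form clumps elsewhere without E1B-55K, suspect misfolding, compare with AXIN1 staining in parental cells and consider moving the tag. Your TurboID-only control would not subtract any of these, as it doesn't concentrate in the same places.

For follow-up, I'd prioritise proteins that change reproducibly with Wnt3a after normalising to bait, having confirmed that stimulation worked by LRP6 phosphorylation or AXIN2 induction. Flag the centrosomal, chaperone and p53 group rather than deleting it, and check candidates against CRAPome and known E1B-55K partners such as MRE11 and RAD50. Bear in mind that APC and tankyrase can also enter the aggregate, so their enrichment doesn't validate the rest of the list, and that real partners need not respond to Wnt.

Before investing in any hit, confirm it by co-immunoprecipitation or proximity ligation in a line without E1B, such as RPE-1 or U2OS. If most of the biotin is in the aggregate, I'd repeat the screen in one of those lines, with 10 to 15 minutes of labelling to better resolve Wnt-dependent changes.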